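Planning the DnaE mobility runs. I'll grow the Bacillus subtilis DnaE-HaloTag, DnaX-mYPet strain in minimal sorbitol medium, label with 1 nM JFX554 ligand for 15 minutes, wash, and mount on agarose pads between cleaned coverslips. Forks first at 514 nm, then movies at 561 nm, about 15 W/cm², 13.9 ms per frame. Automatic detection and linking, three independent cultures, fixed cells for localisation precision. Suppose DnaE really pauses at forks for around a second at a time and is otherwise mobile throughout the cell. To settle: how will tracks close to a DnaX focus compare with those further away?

If I imagine getting this wrong with consistent cultures and good fixed-cell precision, my first suspect is the identity of the spots. Stuck dye localises just as well as DnaE, so neither check would expose it. But 1 nM ligand followed by washing should leave little behind, and dye on the glass or cell wall has no reason to favour forks. It would add immobile tracks to both groups and weaken the contrast, erasing it only if it greatly outnumbered fork-bound DnaE. Autofluorescence at 561 nm should mostly be a dim haze. Bleed-through matters more in principle, because it would sit exactly at the forks, but mYPet absorbs very little at 561 nm and will already be partly bleached. I doubt any of these will compete with JFX554, and a labelled DnaX-mYPet strain without HaloTag would show their combined contribution.

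My other suspect is that the fork image comes first, so the fork could move before I record a track. Replisomes shift roughly a hundred nanometres or so over seconds to tens of seconds, which is small beside the cell. With short movies, that should blur the boundary between near and far without removing the difference.

The timing works in my favour. A one-second pause spans about 70 frames, so even a track cut short by bleaching will look stationary. Free DnaE, at very roughly 1 µm²/s, would move over 200 nm per frame, well above a localisation error of a few tens of nanometres.

I therefore expect tracks within roughly 200 nm of a DnaX focus to have shorter steps and a clearly larger immobile fraction, with apparent diffusion near the fixed-cell floor for that fraction. They will still include mobile molecules passing by. Distant tracks should be mostly mobile, with a few static ones from background or missed forks.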